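Can a routine assay ingredient change the product's identity? From my reading on oxygenases, it can. Excess ferrous iron can replace an enzyme's endoperoxide with an isomer of equal mass, probably by cleaving the peroxide bond. What carries over is that a reactive mixture may keep working beyond its assigned task.

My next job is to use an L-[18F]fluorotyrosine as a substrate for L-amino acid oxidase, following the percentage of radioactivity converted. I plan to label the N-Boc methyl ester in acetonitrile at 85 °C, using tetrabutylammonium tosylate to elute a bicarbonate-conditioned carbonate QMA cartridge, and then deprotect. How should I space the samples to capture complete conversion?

My timetable assumes that hot labeling changes only one bond, although such steps can leave isomers that pass for the real thing. Base displaced from the cartridge would be my excess iron, probably pulling off the alpha proton, and the D enantiomer my isomer. The oxidase won't consume it. Conversion could stall near 60% however long I sampled, and I might blame a dying enzyme.

Omitting the supplement can solve the iron problem, but a gentler eluent won't solve mine, since tosylate protects this ester little better than hydroxide. I'll still replace the bicarbonate with 2 mL of water, which gives a less basic eluate. The change that appears to matter most is to an N-trityl tert-butyl precursor, which can keep over 99% enantiomeric excess. I'll verify the product by chiral HPLC, and set the time points afterwards.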